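In some plant genotyping-by-sequencing (GBS) datasets, cstacks recovers far fewer tags shared across samples than a second round of ustacks does. In at least one diverse, multi-species panel, the gap is about ninefold. Building a reference with cstacks as usual can therefore silently cost you most of your shared tags. Near-identical tags left in the reference also hide SNPs.

**When does cstacks lose tags?**

High depth triggers losses in some finger millet PstI/NdeI libraries, from about one million reads per sample, and the missing tags are the deeper ones. PstI/MspI libraries of the same plants show no shortfall up to three million reads. The multi-species gap does occur with PstI/MspI, and its link to depth is unknown. With other organisms, digests or Stacks versions, allow for the loss.

One unproven possibility is that errors make deep loci look repetitive, so cstacks discards them. It could instead split loci into entries that each fail the sample-presence filter.

**How should I merge loci?**

Pool the sample-labelled consensus sequences into an artificial FASTQ file and run ustacks with -m 1. This recovers nearly all cstacks tags and removes the decline with depth. In finger millet, the extra tags are not enriched for repeats, although their genotype accuracy is unproven. Workable starting settings, not known to be best, are one mismatch for low-diversity inbreeders or -M 2 -N 4 for more variable material. In polyploids, tune these so that alleles merge but subgenome copies stay apart.

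**What should I do before aligning reads?**

Filter at 50% or 70% sample presence, run all-against-all blastn, and keep one tag from each group that is at least 98% identical. The redundant tags are likely alleles that attract reads separately.

In at least one population of finger millet, an inbreeding allotetraploid, collapsing a one-mismatch cstacks reference more than doubles SNPs at 50% presence and adds about 15% at 70%. The gain could be smaller after a second ustacks round. The collapsed 50% reference gives about a quarter more SNPs than the collapsed 70% one, but each finds SNPs the other misses, and pooling their calls is workable. In an F2 population, remove tags whose SNPs give conflicting genotypes in at least 20% of progeny.

**How do I decide for my data?**

Default to the second ustacks round, followed by collapsing. To check, run both merging methods on a subset including your deepest and most divergent samples, with matched mismatch and presence settings. If shared tag counts are similar, keep either method. If ustacks gives many more and recovers nearly all cstacks tags, screen the extras for repeats and excess heterozygosity, and use ustacks.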